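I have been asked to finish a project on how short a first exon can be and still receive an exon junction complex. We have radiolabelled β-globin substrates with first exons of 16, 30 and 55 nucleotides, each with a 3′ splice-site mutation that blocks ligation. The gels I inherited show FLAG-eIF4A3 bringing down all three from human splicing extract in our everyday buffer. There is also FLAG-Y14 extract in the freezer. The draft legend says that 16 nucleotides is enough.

Those bands could just mean that eIF4A3 was recruited to stalled spliceosomes. Sixteen nucleotides cannot accommodate the usual site, 20–24 upstream of the junction. I need to repeat the reactions, split them, and give one half 1% Empigen BB during binding and every wash.

Will I need UV? No, because MAGOH–Y14 locks deposited eIF4A3 onto RNA firmly enough to withstand that detergent. Even Y14, attached through its partners, should recover the longer substrates, so I will run it too. If the shortest RNA disappears while those persist, the legend should say recruitment without deposition.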